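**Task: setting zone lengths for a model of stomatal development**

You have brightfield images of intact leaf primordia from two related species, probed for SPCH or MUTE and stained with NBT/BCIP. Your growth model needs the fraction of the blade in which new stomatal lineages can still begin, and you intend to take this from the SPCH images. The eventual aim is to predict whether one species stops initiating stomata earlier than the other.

An unstained region in a colorimetric whole mount can still contain expressing cells. Sparse SPCH cells beyond the main basal zone may go undetected. The model would then inherit too short an initiation zone and too little overlap with MUTE. If this affects only one species, it could predict a false difference in timing.

**Remedy**

1. Remeasure both species with DIG probes and fluorescent tyramide amplification before fitting. Separate samples for each gene are adequate for regional overlap.
2. Adjust antibody concentrations and development time until sense controls are blank.
3. Soak specimens for two days in ClearSee plus 1% Calcofluor White.
4. Acquire confocal stacks over their entire length. Mark cells with clustered granules, confirming their epidermal position in orthogonal views.
5. Express each cell's distance from the base relative to primordium length. Plot this against primordium length divided by mature leaf length, and take the model's zones from those plots. Repeat without any nondividing petiole.

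Do not simply enlarge the old zones by a fixed percentage. Support for this effect is qualitative and limited to SPCH in a single species, so no general correction exists.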